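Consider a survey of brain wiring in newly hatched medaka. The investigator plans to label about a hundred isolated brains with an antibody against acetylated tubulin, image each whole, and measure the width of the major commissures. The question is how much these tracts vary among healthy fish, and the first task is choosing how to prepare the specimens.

Individual dissection is slow at this scale. Zebrafish larvae can release intact brains after acid fixation and enzyme treatment, which justifies a trial in medaka.

Fix ten anesthetized hatchlings overnight at 4°C in 2% trichloroacetic acid, made in phosphate-buffered saline (PBS) with 1% Triton X-100. After washing, rock them for 10–20 minutes in PBS containing 1 mg/mL collagenase. Wash again and swirl lightly. Shorten digestion if brains fragment, and lengthen it if they remain trapped.

Score recovery and compare stained commissures with those of hand-dissected siblings. Adopt the treatment for the survey if both are adequate, and retain dissection if they are not.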